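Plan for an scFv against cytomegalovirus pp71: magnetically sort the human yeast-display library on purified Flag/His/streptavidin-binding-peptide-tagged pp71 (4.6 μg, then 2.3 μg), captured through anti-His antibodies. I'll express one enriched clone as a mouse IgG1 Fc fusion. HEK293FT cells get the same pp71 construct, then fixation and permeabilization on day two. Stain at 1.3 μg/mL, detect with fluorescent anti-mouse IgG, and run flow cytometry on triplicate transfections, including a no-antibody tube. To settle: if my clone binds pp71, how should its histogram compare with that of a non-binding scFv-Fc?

The comparison depends on antigen being present, accessible and detected above background. Two days after transfection, HEK293FT cells should contain abundant pp71, although expression will vary widely and some cells will remain untransfected. The stain, at 1.3 μg/mL, is roughly 12 nM of bivalent scFv-Fc, which is reasonable for an enriched binder helped by avidity. These cells lack conventional Fc receptors and mouse immunoglobulin, so a matched non-binder should give only modest background.

One risk is that pp71 is largely nuclear and that fixation could mask an epitope selected on purified protein. This would have to remove most accessible sites to erase the signal from an overexpressed antigen. It can happen with individual clones, but it is not the likeliest outcome with mild fixation and a permeabilizer that opens nuclei, such as Triton X-100. Anti-Flag staining in a separate tube would confirm both expression and access.

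A second risk is that sorting can enrich binders to the tags or capture antibodies. A capture-antibody binder would generally have nothing to recognize in the cells, whereas a tag binder would mimic a pp71 binder because the same construct is used at both stages. The tags are small relative to pp71, and this possibility does not alter the prediction for a true binder. It does mean that assigning specificity from a positive result calls for untagged pp71 or an unrelated protein bearing the same tags.

If the clone binds pp71, its histogram should extend clearly to the right of the non-binding scFv-Fc, as a broad second peak or bright tail whose share of cells roughly tracks transfection efficiency. The untransfected cells should remain in a low peak overlapping the control. The non-binder should give a single low peak, at or slightly above the no-antibody tube.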